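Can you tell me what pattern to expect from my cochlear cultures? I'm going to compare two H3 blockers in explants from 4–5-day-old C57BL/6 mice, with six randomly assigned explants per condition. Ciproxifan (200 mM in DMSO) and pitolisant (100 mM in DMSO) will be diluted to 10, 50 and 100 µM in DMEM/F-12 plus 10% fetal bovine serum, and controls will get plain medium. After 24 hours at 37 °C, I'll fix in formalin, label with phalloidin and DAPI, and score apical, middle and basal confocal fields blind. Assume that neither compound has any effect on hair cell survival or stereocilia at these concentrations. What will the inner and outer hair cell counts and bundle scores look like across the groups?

The detail that catches my eye is that the drug groups receive DMSO while the controls get plain medium. DMSO can damage hair cells in neonatal explants, so it is worth working out how much you are adding. Ciproxifan at 10, 50 and 100 µM carries in 0.005%, 0.025% and 0.05% by volume. Pitolisant carries in 0.01%, 0.05% and 0.1%. Hair cell injury over a day becomes a concern at roughly 0.5–1% and above, so even your highest exposure is several times lower and within the range routinely used as a vehicle. It should not produce hair cell loss or a false dose response.

Given that the compounds themselves are harmless, I expect all six drug groups to look like the controls. Phalloidin should show one continuous row of inner hair cells and three orderly rows of outer hair cells, with intact DAPI-stained nuclei beneath. As a rough guide, that means 11–14 inner and 35–45 outer hair cells per 100 µm, depending on position and how the explant spreads. Bundle scores should cluster at the normal end of your scale, with V-shaped outer hair cell bundles and flatter arcs on the inner hair cells.

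You will probably see some regional differences. Apical bundles are longer and less mature at this age, and the rows there can be less tidy. The base is more easily injured during dissection and may show occasional gaps, particularly among outer hair cells. With random assignment and blind scoring, these features should be spread across the groups without following treatment.

Compare matching regions, using the explant as the unit of analysis. You should find overlapping counts and bundle scores, with no trend from 10 to 100 µM and no difference between ciproxifan and pitolisant beyond ordinary variation among explants.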